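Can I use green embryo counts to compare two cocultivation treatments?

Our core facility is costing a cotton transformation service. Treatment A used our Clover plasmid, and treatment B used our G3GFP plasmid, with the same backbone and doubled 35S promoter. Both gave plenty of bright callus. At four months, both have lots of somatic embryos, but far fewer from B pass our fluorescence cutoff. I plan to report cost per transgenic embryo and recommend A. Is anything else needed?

Your treatments carry different green proteins, and you scored them after differentiation. G3GFP can look as good as Clover or sfGFP in cotton callus and then go pale in embryos, while those two remain strong. Your cutoff may be rejecting perfectly good transformants from B. Nobody knows why this happens, but your Clover plates show that doubled 35S works in embryos of this age.

First, run transgene PCR on pale embryos from several independent lines, and use a western blot to see whether the protein is present. Do not label them untransformed or silenced by appearance.

Most importantly, repeat both treatments with one reporter that lasts, such as Clover or sfGFP. For routine counting, tdTomato is attractive because tissue also looks pink in ordinary light. Customers making fusions may prefer mCherry, which is dimmer but half the size. Skip mRuby2, which is barely visible in embryos.

To check G3GFP itself, or any variant a customer sends, use tobacco only to establish that the plasmid functions. Then regenerate it alongside Clover, or a proven reporter of its color, using one treatment, backbone and promoter. Include empty vector. Photograph several independent lines as callus, embryos of equal stage and regenerated organs, without changing settings within a color. For each stage, calculate:

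R = (candidate − empty vector) / (reference − empty vector)

If R drops after differentiation across lines, suspect the variant. If both signals drop, examine the promoter or tissue. Score young leaves, since old ones can look dim while holding plenty of Clover. Finally, check that fluorescence and transgene are inherited together.

The ranking comes from a single cultivar, with insertion effects not ruled out. It supplies no numerical factor with which to correct your existing counts.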